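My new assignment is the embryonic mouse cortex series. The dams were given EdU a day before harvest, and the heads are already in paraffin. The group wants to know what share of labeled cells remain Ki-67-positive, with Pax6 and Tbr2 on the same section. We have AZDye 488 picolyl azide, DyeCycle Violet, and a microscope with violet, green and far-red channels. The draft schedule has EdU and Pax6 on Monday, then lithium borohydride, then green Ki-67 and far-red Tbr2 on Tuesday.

The schedule assumes that green will be empty by Tuesday. That would be reasonable for an Alexa Fluor 488 antibody, but this EdU label keeps shining after borohydride, and a second dose will not clear it. A newborn neuron carrying EdU would look like a cycling progenitor. Since both signals are nuclear, I could not trust my eyes to catch it.

What matters most, then, is that nothing else goes into green after the click. Ki-67 needs that channel, so it moves to the front. Exposing the tissue to borohydride beforehand does not noticeably weaken the click.

1. I will begin by imaging green Ki-67, far-red Pax6 and DyeCycle Violet, using bleachable dyes on both antibodies.
2. I will bleach for 15 minutes in 1 mg/mL lithium borohydride.
3. After this and any further bleach, I will photograph the same fields at the upcoming round's settings. For matched exposures, I will divide the background-subtracted intensity after bleaching by the background-subtracted intensity before it. Ki-67 must be gone before I continue.
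4. I will then click for 30 minutes in PBS containing 0.2 µM picolyl azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Going up to 2–10 µM azide would add background.
5. I will stain Tbr2 in far red, image it with EdU, and register on the DNA stain. DNA and EdU will both last through extra rounds without restaining.
6. For any antibody applied after the click, I will omit it on an adjacent section and count the labeled nuclei that still cross its threshold. That share estimates my false-positive rate.

What is known about this persistence is qualitative and limited to paraffin-embedded mouse tissue, and the reason for it is unsettled. If we change azides or move to frozen sections, I will bleach a clicked spare and look before planning the panel.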